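A dye-based Qubit RNA IQ score can look acceptable for RNA that electrophoresis shows to be badly degraded. In Trizol-extracted RNA from neonatal pig islets, IQ and the RNA integrity number (RIN) disagree mainly when RIN is low, just where a quality check matters most. On limited evidence, the discordant samples also amplify late or cannot be quantified by RT-qPCR, making RIN the better guide. Clearing samples on IQ alone therefore risks mistaking poor RNA for low expression. Why the scores disagree is unknown.

Expect heavy degradation in these islets on culture days 0 and 1, with RIN around 2 to 3 and wide variation on day 1. RNase from contaminating acinar cells is a possible explanation. Whatever the cause, integrity that differs between time points confounds a comparison of their expression. Acinar cells also contribute their own RNA, so even an early sample with good RIN does not reflect islet expression alone.

Measure RIN on a Bioanalyzer before reverse transcription, whatever the IQ score. If you lack one, try a TapeStation or inspect the 28S and 18S bands on a denaturing gel. Require adequate and similar integrity across the groups you compare. To choose a cut-off, plot raw reference-gene Ct against RIN at equal RNA input and see where Ct starts to rise.

Before relying on IQ alone in any material, compare IQ, RIN and raw reference-gene Ct on your best and worst samples. The set must include degraded RNA, because agreement among intact samples cannot show that IQ detects bad ones. If IQ looks acceptable where RIN is low and Ct is late, keep screening by electrophoresis. If it flags every bad sample, it may serve for that material.

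Excluding failing samples is a workable response, as is starting the comparison later when whole early time points fail. Day 3, when acinar cells are barely visible, is a workable start for neonatal pig islets, though not necessarily the earliest. If degraded time points are essential, try short amplicons first and treat the results as exploratory, since the problem occurs even with TaqMan assays, whose amplicons are usually short.

The disagreement appears smaller in better-preserved RNA. Whether it extends to whole pancreas and other RNase-rich tissues, to adult or other species' islets, or to other extraction methods isn't established, so run the same check there.

Presume that day 0 and day 1 neonatal pig islet RNA is degraded until tested. Until IQ has caught degraded samples in your own material, let electrophoresis decide what goes into RT-qPCR.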